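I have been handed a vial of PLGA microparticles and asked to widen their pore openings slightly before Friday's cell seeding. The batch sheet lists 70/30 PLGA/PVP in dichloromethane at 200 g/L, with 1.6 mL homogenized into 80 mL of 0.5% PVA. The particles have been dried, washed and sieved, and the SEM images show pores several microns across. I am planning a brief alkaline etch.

Etching would be unreliable if these had been made outside the narrow oil-to-water window of about 2–2.5% v/v, either below solvent saturation or at 3% and above. But 1.6 mL in 80 mL is 2%, and the pores are already micron-scale, so I can proceed. I will use 0.25 M sodium hydroxide and ethanol (30/70 v/v) for 0.5–3 minutes, then dilute fiftyfold in water. Five minutes could destroy the cores, so I will start short and inspect several particles by SEM.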